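Large dark clumps, in a well of bacteria that can't make biofilm: that detail stays with me from today's reading. They form after viruses break cells open, possibly because spilled polymers crowd the survivors together, and the image analysis books them as biofilm.

I also read about pollen, where little stained blobs, probably cytoplasm, are tallied as viable grains in certain genotypes. Taking more pictures only reproduces the inflated figure. In both cases the program detects something that is really there, and then gives it the wrong name.

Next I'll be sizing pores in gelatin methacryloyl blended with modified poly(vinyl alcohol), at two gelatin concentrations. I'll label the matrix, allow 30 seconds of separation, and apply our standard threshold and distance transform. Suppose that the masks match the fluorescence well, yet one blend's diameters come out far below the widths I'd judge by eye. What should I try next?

I'd be tempted to train a better classifier, but a faithful mask with an implausible answer points to real objects being misinterpreted. My pipeline calls all matrix "wall", as those programs call every clump biofilm and every blob a grain. Droplets trapped in growing pores would qualify. My eye skips over them, while the transform stops there, so I'd be assigning that blend a fineness it doesn't have.

I'll therefore look inside the pores first. If droplets are there, they must be treated as pore space. I won't borrow the area cutoffs used for bacteria and pollen, since a real strut can be just as small in section. I'll identify fully surrounded islands in 3D, fill them in copies of both blends' masks, and note their volume fraction. The recalculated diameters should approach manual wall-to-wall values. Wherever droplets won't separate from walls, I'll report the manual values and say so.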